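**Handout: Choosing when to measure**

A hasty reader, seeing that mouse stem-cell models of the blood-brain barrier leak after two days, would call them failures, since many human models are tightest then. But the mouse cells need about a week to seal, for reasons that remain unknown. Their electrical resistance has to be followed until it levels off.

Cancer lines can be misjudged too. Some appear indifferent to an inhibitor of the enzyme MTAP at six days and are very sensitive at twelve, possibly after a spell of compensation. Both mistakes come from letting a quicker system decide how long to wait.

**Exercise**

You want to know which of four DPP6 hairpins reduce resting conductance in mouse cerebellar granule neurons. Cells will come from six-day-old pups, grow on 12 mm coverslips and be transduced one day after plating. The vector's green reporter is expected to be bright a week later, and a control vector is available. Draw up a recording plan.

**Solution**

The plan offers a fast signal that could easily set the date for a slower one. Whenever that happens, things that would eventually work are liable to be rejected. The reporter is like the quick human culture or the promptly responding cancer line, while the conductance change is the latecomer. Recording at first brightness would understate the effect and might eliminate good hairpins.

The analogies cannot supply a date. That comes from one laboratory's experience that these neurons are still changing at days 8–10 and settle at about two weeks, when DPP6 knockdown matters much more, probably because of maturation. Age-matched controls cannot make up the difference.

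Book days 14–18 from plating, with feeding and spare coverslips to match. As with the barrier, verify the plateau: controls should fire repetitively, with no trend in resting potential or input resistance. Then interleave all five groups, using small steps near rest to measure G = ΔI/ΔV.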